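A psychologist inducing feelings of detachment would naturally assume that a nature video does nothing to the control group. Yet watching one alone in dim light produces some detachment too, so the induction looks weaker than it is. Reading a factual article, a quite different activity, gives a fairer baseline. A control can resemble a treatment closely enough to share its effect.

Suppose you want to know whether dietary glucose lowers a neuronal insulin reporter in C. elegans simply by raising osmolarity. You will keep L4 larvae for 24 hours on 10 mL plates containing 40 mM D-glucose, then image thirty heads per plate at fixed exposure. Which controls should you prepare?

The answer will be a difference from whichever substitute you choose, so anything that both do will disappear. L-glucose, physically matched and not metabolized, is as tempting as the video. It also lowers this reporter, and used alone would make a glucose response look osmotic. Sorbitol, like the article, provides the dissimilar comparison. Keep L-glucose only to ask whether metabolism is needed.

1. Spread 400 µL of water, or of 1 M D-glucose, L-glucose or sorbitol, on each plate. Dry for a day before seeding.
2. Run all four conditions together.
3. Compare each glucose directly with sorbitol, giving confidence intervals.
4. Repeat on killed bacteria, since live ones can metabolize D-glucose and sorbitol.
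5. Favor osmolarity only if all three solutes act alike. If both glucoses act and sorbitol does not, favor glucose itself, independently of its metabolism.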